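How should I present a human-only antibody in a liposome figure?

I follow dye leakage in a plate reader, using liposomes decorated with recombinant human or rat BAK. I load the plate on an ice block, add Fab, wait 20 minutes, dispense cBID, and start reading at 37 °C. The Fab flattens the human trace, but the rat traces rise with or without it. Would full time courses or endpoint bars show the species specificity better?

Your plate only warms up after cBID is in the wells. If rat BAK binds the Fab slowly, little may be bound on ice, and activation can then remove the epitope before binding catches up. Escaped dye never returns. The human trace validates the Fab without validating these conditions for rat, so specificity is still unproven.

Incubate both proteins with Fab at 37 °C, trying 30 minutes first, and only then dispense cBID. Run your cold version for comparison. Include warmed wells lacking cBID, with and without Fab, since heat may activate BAK or make liposomes leak. If they deteriorate, this check won't work at that temperature.

Sample each pre-incubation for a native gel shift, which should strengthen as inhibition improves. For a partial block, extend the wait until binding levels off, then raise the Fab concentration, C. With Fab in excess, occupancy cannot exceed C/(C + KD).

The precedent is just one antibody, so warming may change nothing. Either way, plot time courses for both conditions and label their pre-incubation temperatures.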